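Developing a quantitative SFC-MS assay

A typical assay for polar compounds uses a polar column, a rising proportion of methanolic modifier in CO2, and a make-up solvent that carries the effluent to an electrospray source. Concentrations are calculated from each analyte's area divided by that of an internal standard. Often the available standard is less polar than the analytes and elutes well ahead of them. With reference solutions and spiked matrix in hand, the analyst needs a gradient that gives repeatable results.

Choose the initial composition from the first analyte. Lowering it to retain the standard places that peak in CO2-rich effluent, which can make the spray pulse. Make-up flow does not guarantee protection, and retention times can remain steady while areas vary widely.

For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). A standard three times as noisy as the analyte therefore roughly triples the scatter of the result.

Run a scouting gradient to 50% modifier and determine the percentage at which the first analyte elutes, allowing for gradient delay. Set the start a few points lower, for example at 10% when that analyte needs 14%.

This setting rests on preliminary evidence, and columns and interfaces differ. Verify it with about six injections of spiked matrix at both the new start and a lower one, comparing RSDs of raw areas and ratios. Keep a low start if the analytes need it to separate. If the standard no longer clears the solvent front, or normalising worsens precision, select one that elutes among the analytes, isotope-labelled if it occurs in the samples.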